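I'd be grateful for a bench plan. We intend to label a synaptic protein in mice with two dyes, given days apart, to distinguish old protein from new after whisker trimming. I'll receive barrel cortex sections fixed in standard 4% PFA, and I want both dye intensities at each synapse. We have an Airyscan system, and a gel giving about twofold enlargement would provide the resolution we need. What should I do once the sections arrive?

Use light anchoring and a gel rich in acrylamide but low in acrylate. In it, fixed mouse brain swells about twofold in water with no visible cracking, so the protease or hot SDS treatment in standard protocols is unnecessary. Omitting it is meant to protect your dyes. Such treatments reduce signal in some other systems, but neither that loss nor complete retention without them has been shown for this gel.

Make no substitutions, and try one spare first. Outcomes vary between labs, and a formulation with more acrylate, crosslinker and anchor typically cracks or deforms unsoftened brain in water, for unknown reasons.

1. Record both channels in the spare, including recognizable landmarks.
2. Incubate it in PBS with 0.033 mg/ml acryloyl-X for 1 hour.
3. Transfer it to PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Shake for 30 minutes on ice.
4. Let it gel in a chamber for 1 hour at 37°C.
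5. Trim it, then soak it in three changes of pure water, 1 hour apiece.
6. Hold it flat in a glass-bottom well with a coverslip and silicone grease. For drift, precoat with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo.
7. Collect Airyscan stacks at 57 × 57 × 230 nm with a 40×/1.2 water objective.
8. Inspect for cracks and warping, and compare landmark spacing. For each dye, compare background-subtracted totals over the same tissue volume, since dilution alone makes voxels about eightfold dimmer.

A faint channel calls for reviewing labeling and imaging, and is no reason to soften. Damage calls for a pause to review recipe, fixation and thickness, then a pilot of any change. Once the spare is intact, evenly about twofold larger and measurable in both colors, take the remaining sections through unsoftened.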